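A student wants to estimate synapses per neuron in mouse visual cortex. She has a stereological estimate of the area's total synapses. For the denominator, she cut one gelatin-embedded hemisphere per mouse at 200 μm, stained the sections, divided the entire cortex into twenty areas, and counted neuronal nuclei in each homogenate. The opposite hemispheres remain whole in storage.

Why would dividing straight away mislead her?

Sectioning and microdissection can invisibly lose roughly 25-30% of nuclei, inflating synapses per neuron by around 40%.

How should she obtain the denominator?

She should count each opposite cortex whole, with matching boundaries, and multiply that mouse's visual neuron count by intact total / twenty-area sum. This assumes symmetry and equal loss across areas and cell types.

What if those hemispheres prove unusable?

She can multiply only the neuron counts by about 1.4, declaring this a borrowed, thinly tested factor and allowing at least 1.25-1.6.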